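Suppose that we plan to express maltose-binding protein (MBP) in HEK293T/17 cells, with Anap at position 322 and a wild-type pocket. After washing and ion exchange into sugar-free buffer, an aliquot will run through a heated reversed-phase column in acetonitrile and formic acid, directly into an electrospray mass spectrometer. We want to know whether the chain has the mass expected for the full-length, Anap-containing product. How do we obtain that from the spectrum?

When this kind of preparation serves as a folded FRET standard, it can read closed and unresponsive despite washing, so its open state needs confirming with maltose. Here, acid, heat and organic solvent unfold it before detection. Whether it was previously closed around a noncovalent ligand or closed while empty, the chain has the same mass, and the ordinary calculation applies.

Electrospray gives a chain of mass M a variable number of protons, z, each weighing 1.007 Da. A peak therefore appears at x = M/z + 1.007. Its neighbor, carrying one more proton, appears at the lower value y = M/(z + 1) + 1.007.

Subtracting gives x − y = M/[z(z + 1)]. Since y − 1.007 = M/(z + 1), dividing the second expression by the first yields z = (y − 1.007)/(x − y). Round this to the nearest integer and calculate M = z(x − 1.007).

Average the result over several adjacent peaks, and compare it with the calculated average mass, including Anap, tags and any expected terminal processing. Run the wild-type preparation as planned.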